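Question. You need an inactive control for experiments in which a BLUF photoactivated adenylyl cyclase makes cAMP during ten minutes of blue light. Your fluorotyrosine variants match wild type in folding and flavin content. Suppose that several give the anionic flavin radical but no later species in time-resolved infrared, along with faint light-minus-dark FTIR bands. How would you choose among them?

Model answer. Damaged protein would make a poor control, but normal folding and flavin content dispose of that concern. The difficulty is that sustained output is being judged from a response per flash and a difference between two conditions. Rare events add up when their product persists, and subtraction erases whatever both conditions share.

Here, a yield too low for pulsed infrared could maintain a substantial lit population under the lamp, while enzyme already active in darkness would drop out of the FTIR. The supposed negative control might therefore make plenty of cAMP.

Those explanations are unproven, but a variant with these spectra can have nearly wild-type kcat/KM, so the FTIR does not confirm inactivity. I would record visible spectra in darkness and sustained light, treating even a 5 nm flavin red shift as a warning. I would then assay every candidate beside wild type, and choose one with negligible turnover both in darkness and throughout ten minutes of illumination.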